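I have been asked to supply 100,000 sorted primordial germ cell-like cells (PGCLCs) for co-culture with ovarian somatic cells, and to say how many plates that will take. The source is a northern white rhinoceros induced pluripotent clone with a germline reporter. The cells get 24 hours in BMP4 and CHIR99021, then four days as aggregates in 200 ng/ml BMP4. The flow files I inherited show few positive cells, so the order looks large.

My plate count depends on yield per well, and I only know that at one dose. These cells have already had BMP4 with a WNT agonist before they aggregate. After that start, more BMP4 can suppress PGCLC formation in some lines, even though specification needs BMP. I could be about to scale up my worst condition.

So I will first compare 0, 10, 50 and 200 ng/ml in the aggregates, leaving preinduction alone. Zero gets full replication because it may become the production medium. I also need to check how the old gates were drawn. If BMP4-free aggregates defined background, real positives may have been cut off. I will use undifferentiated and reporter-free cells.

On day 4, yield is the positive fraction times live cells per aggregate. I will choose on both yield and percentage, then confirm SOX17, TFAP2C, POU5F1 and NANOS3, with reduced SOX2. Wells needed will be 100,000 divided by the product of yield and sort recovery.

The evidence for omission is thin, so I will repeat the titration on this clone before ordering plates.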